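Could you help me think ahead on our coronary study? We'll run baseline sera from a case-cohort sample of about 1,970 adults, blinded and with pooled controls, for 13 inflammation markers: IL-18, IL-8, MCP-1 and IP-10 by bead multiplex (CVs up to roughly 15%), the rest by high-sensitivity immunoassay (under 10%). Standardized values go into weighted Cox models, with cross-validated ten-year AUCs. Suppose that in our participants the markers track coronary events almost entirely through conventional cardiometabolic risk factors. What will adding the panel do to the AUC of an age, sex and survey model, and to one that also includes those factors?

Let's draw an arrow from the cardiometabolic factors to coronary events, and another from those factors to the markers. Under our supposition, almost nothing connects markers to events independently. The panel is then an imperfect readout of things like adiposity, smoking and lipids, and its value depends on whether the model already knows them. AUC only improves when we get better at ranking people who have events above those who don't.

Could the noisier bead assays distort that picture? A 15% CV corresponds to an error standard deviation of about 0.15 on the log scale. If the spread between people is roughly 0.5, a reasonable figure for such markers, error accounts for about 9% of the variance and weakens an association per standard deviation by about 5%. To erase a useful signal, the error would need to approach the spread between people. It also affects only four of the 13 markers, and cross-validation fairly reports the performance of the panel as measured. We might lose a sliver of the gain, but the pattern won't change.

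We should also ask whether fitting 13 extra coefficients could manufacture an improvement. It can inflate the apparent AUC, but our held-out predictions remove that optimism, provided the evaluation respects the case-cohort weights. With the few hundred events likely in a sample this size, the remaining cost of estimating nearly useless coefficients should be small.

So we expect a modest but real rise when the panel joins age, sex and survey, perhaps 0.02 to 0.04 as a rough estimate, limited by how well age and sex already predict coronary events. Added to the model containing the cardiometabolic factors, it should do almost nothing, roughly 0.01 or less, and the cross-validated AUC could even dip slightly. The markers would be predictive, but largely redundant with conventional risk assessment.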